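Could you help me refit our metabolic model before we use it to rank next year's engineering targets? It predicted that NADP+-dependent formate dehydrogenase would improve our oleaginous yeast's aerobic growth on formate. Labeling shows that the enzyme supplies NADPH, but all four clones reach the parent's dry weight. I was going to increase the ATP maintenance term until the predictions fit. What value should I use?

Hold off on refitting, because you could be encoding oxidative damage as ATP demand. The enzyme may generate enough reactive oxygen species to conceal its contribution.

First, regrow your clones and the parent with either 10 mg/L butylated hydroxytoluene or matching solvent. Measure reactive oxygen species too, since this effect isn't consistent across labs. If protection preferentially boosts your clones and puts them ahead of the treated parent, keep NADPH among your targets and add antioxidant defense. If stress is absent, or subsides without a gain, explore ATP. Persistent stress leaves the matter unresolved.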